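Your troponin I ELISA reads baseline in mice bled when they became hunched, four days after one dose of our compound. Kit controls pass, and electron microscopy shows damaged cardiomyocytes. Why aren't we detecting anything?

Most likely the troponin peak came and went before you bled them. After a single dose, it can rise within hours, while the mice still look healthy, and be back to baseline by the time they hunch, even though structural damage persists. This pattern doesn't hold in every model, and troponin may be gone or still high at 48 hours, so check the timing for your compound.

Dose a small cohort and sample at 2, 6, 24, 48 and 72 hours, with matched vehicle controls. If you can only manage two times, choose 24 and 48 hours. Use three or four mice per time point, staggering bleeds to stay within volume limits. Take saphenous or submandibular blood, since cardiac puncture can itself release troponin.

The next possibility is injury without much leakage. Swollen mitochondria and vacuoles can occur in cells with intact membranes, so check your micrographs for sarcolemmal rupture and have H&E sections read. Necrosis with macrophages supports a missed peak, but normal sections don't exclude one. If there is no necrosis and the time course stays flat, use echocardiography and heart Nppb expression instead.

Passing kit controls also doesn't prove that the assay detects small amounts of native mouse troponin. Before using more animals, test serum from a mouse with known cardiac injury, or dilute mouse heart homogenate into both control and treated serum. A weak signal in both calls for a high-sensitivity assay validated in mice, while loss only in treated serum suggests interference. Freeze samples in single-use aliquots at minus 80 °C.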